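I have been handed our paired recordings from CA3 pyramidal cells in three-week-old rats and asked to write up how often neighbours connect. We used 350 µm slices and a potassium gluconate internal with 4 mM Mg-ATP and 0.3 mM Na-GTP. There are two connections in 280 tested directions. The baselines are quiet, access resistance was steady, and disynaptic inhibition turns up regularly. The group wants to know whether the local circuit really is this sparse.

Each of these pairs began with a pipette advancing under positive pressure, spilling internal solution over the tissue. Its ATP and GTP may have suppressed excitatory transmission before the first sweep. Quiet baselines cannot tell me otherwise, and neither can inhibition, which can survive such masking. In rat CA3, ordinary patching can give 1% or less where nucleotide-free pipettes or voltage imaging give 4–5%.

So I need a control before I blame biology or slicing. I will interleave our usual internal with one lacking both nucleotides, in separate slices matched for age, temperature, subregion and cell spacing. I should budget about 500 directions each, keep pressure low and watch for rundown. Then I will divide connections by tested directions and take the ratio between solutions, with intervals clustered by animal. I will also trace filled cells, since frequent contacts between silent pairs would argue against cut axons.

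The evidence for masking is thin and the mechanism unproven, so I cannot just scale our number up. For now I will write "detection rate", state the internal, and leave out "sparse".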